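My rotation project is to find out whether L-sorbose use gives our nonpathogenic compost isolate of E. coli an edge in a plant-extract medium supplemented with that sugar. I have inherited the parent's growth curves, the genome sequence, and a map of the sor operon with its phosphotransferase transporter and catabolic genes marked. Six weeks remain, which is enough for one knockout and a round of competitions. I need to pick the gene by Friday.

The transporter is tempting, but cells lacking sorAM can keep growing on sorbose, probably through other phosphotransferase systems. A tied competition would then tell me little. I will delete the reductase gene sorE in frame, after checking the genome for substitutes. Because this may not hold in every isolate, I will test for growth on sorbose alone over 72 hours.

I also need the mutant growing by itself in our medium, with and without sorbose. If sorbose slows it, I must lower the dose or report sensitivity as part of its disadvantage.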